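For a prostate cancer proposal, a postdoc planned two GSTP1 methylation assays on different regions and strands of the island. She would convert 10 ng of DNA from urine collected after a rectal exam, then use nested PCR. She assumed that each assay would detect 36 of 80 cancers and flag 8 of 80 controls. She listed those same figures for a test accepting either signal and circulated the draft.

Both figures are probably too low. Even after a rectal exam, tumor templates are scarce, and nesting cannot restore missing ones, so the assays often catch different men. Calculate the independent yield first: 36 + 36 − 36²/80 = 55.8. Then discount modestly for shared shedding: 36 + 0.7 × (55.8 − 36) gives about 50 cancers. Identical arithmetic predicts about 13 positive controls. The draft should state both increases. Because 0.7 is a tentative starting value, she should verify the combined counts in real urine specimens.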